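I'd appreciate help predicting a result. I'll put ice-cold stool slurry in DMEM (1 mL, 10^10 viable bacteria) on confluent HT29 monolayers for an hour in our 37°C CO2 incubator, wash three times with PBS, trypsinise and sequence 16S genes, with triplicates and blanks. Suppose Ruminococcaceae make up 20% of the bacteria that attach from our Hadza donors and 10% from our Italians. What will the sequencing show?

Sequencing reports each taxon's share of the 16S genes left after washing, so the question is whether anything between attachment and readout substantially changes those shares.

Oxygen is the obvious candidate. Ruminococcaceae are strict anaerobes, while facultative organisms such as Enterobacteriaceae can grow in warm DMEM. However, the slurry starts ice-cold, the bacteria must emerge from lag, and one hour allows roughly one doubling at best. A suspension of 10^10 bacteria per mL will also rapidly deplete its dissolved oxygen and compete for nutrients. Even if facultative organisms made up a generous 10% of the attached community and all doubled, Ruminococcaceae would fall only from 20% to about 18%, or from 10% to about 9%. Erasing the difference would require the entire attached population to double in the Hadza wells alone, with no Ruminococcaceae growth, which is implausible.

Oxygen could still kill some attached anaerobes, but 16S sequencing does not require viability. They would have to lyse or detach and lose their DNA to the washes, and loss of viability over an hour does not generally cause wholesale lysis of these Gram-positive cells.

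The remaining consideration is that read fractions differ from cell fractions because of extraction efficiency, primer matching and 16S copy number. These biases can shift the absolute percentages, particularly if tough cell walls are extracted without bead beating. They act in broadly the same way on both groups, however, and would need to differ about twofold between them to remove the contrast.

The sequencing should therefore show Ruminococcaceae at roughly twice the relative abundance in the adherent communities from Hadza donors as in those from Italians, in the neighbourhood of 20% and 10% of bacterial reads. That describes the composition of what attached. Whether Hadza strains are intrinsically more adhesive would require comparison with their abundance in the starting slurries.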